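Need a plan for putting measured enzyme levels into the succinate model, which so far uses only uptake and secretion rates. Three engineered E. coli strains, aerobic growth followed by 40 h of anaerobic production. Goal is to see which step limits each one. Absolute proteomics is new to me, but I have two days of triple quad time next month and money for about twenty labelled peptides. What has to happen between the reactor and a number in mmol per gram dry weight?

You need to measure fmol of enzyme per µg of total protein, and protein per gram dry weight. Multiply the first by the second (in g/g) and divide by one million for mmol/gDW, since 1 fmol/µg equals 1 nmol/g. So 20 fmol/µg at 0.55 g/g gives 0.000011 mmol/gDW.

Order quantified heavy peptides now, two unique ones for each of ten enzymes, avoiding methionine and cysteine. Cover glucose uptake, carboxylation, the reductive branch and the glyoxylate shunt.

Sample triplicate cultures at the switch, and early and late in production, measuring dry weight each time. Strains with similar enzyme levels during growth can diverge once it stops, and expression from a plasmid may fade despite selection. Yours may hold steady, so check by dividing each enzyme's late level by its early one. If you must cut to one harvest, take it during production.

Pellet cold, wash and freeze. Lyse in SDS without clearing away membranes, or you'll lose fumarate reductase. Measure protein by BCA, clean up 50 µg by SP3, and digest overnight with 1:50 trypsin, adding the standards at digestion near endogenous levels. The light to heavy ratio times the spike gives the amount.

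Those 27 samples fit two days at 30 minutes each, with calibration curves and QCs, but test transitions beforehand if possible.

Finally, cap each flux at kcat (per hour) times enzyme level, pairing each harvest with uptake and secretion rates from the same period. Steps running near capacity are your candidates, but kcat values are rough, so confirm by overexpression.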